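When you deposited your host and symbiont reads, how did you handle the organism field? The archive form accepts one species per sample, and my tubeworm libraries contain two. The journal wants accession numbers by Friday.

I haven't deposited data myself, but the usual solution is to list the tubeworm as the organism and name the symbiont in the sample description. Mixed reads are normal, so upload each library once, without splitting it by species.

- For tubeworm tissue sequenced to study both partners, use the host's name and, at NCBI, the Invertebrate BioSample package. Add a custom symbiont attribute and mention both species in the project title and library description.
- If the microbial community was the real target, use a metagenome name such as "symbiont metagenome" and put the tubeworm in the host field.
- If you also deposit separate assemblies, each goes under its own organism, linked to the same project.

For Friday, register the BioProject and BioSamples today and start the read upload straight away. Those accessions often arrive within a day or two, while read processing can take longer. Journals commonly accept the BioProject number, and you can hold the data until publication and supply a reviewer link.

Check now that your tubeworm is in the archive's taxonomy, because adding a name needs a curator and could be your slowest step. If it is missing, email the help desk with your deadline, and ask the editor whether the remaining accessions can follow at proof.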